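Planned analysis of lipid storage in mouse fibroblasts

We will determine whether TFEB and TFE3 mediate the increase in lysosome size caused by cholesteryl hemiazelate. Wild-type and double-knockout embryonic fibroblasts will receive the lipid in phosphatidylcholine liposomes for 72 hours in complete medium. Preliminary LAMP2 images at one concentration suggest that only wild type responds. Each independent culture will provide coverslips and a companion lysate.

The primary comparison will be made at matched cellular load. Equal dosing could mistake poor delivery for resistance, since these knockouts can show reduced dextran accumulation and no detectable cholesterol gain without being starved. Support for this deficit is limited and differs among laboratories, so the experimenter must confirm its presence and size.

Stage one will measure uptake over a concentration series at 3, 12 and 72 hours, extending upward for knockouts. Load is defined as cholesterol per milligram of protein in washed, treated cells minus that in matched vehicle controls. Short dextran pulses and imaging of labeled cargo will accompany it.

Stage two will use line-specific concentrations producing low, middle and high shared loads, plus one common concentration. Doses with toxic vehicle will be excluded, and loads will be measured again.

The model, restricted to overlapping loads, is size = genotype + load + genotype × load. Coincident curves will favor delivery, and separated curves will support downstream involvement. Nonoverlapping loads will be reported as inconclusive. Absent nuclear translocation and target induction in wild type will count against mediation.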